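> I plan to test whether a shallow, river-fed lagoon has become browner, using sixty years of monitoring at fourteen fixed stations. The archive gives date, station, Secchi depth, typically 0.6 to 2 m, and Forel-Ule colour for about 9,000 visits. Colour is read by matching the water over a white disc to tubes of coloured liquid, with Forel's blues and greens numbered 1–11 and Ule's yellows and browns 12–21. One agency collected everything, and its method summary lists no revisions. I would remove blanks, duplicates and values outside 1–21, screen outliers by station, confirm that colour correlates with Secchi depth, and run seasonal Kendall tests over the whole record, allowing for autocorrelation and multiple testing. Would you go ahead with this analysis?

Nine thousand visits over fourteen stations and sixty years give about eleven readings per station per year, enough to detect a shift of one colour class. The coarse ordinal scale is no obstacle, since Kendall tests use ranks and accommodate ties. Seasonality and persistent wet spells are already allowed for. Random disagreement between observers would mostly weaken a trend.

A limit on what could be recorded is more serious. From general knowledge of the scale, river-fed water with Secchi depths of 0.6 to 2 m should often read in the teens, although turbid green water can read lower. Much of the lagoon's colour, and nearly all of any browning, therefore belongs in Ule's range. But the scale joins two sets of tubes, and nothing stated establishes that crews always carried both. An observer holding only Forel's set would record brown water as 11 or thereabouts, or leave a blank.

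If the true colour stayed at 15 and the brown tubes arrived in year twenty, the archive would show a rise of four classes. About 44% of all pairs of years would straddle that date, giving a highly significant trend in unchanged water.

The proposed checks would probably pass such a record. Eleven is a legal value, and twenty years of elevens are not outliers. Deleting blanks could remove the evidence, while the later forty years would supply the correlation with Secchi depth. A summary listing no revisions is weak reassurance, because either kit could go under the same method name. This is a risk, with no evidence yet that it happened, but it could produce the entire result and takes an hour to examine.

The trend tests should wait for a plot of raw colour code frequencies by year and station, including blanks. An early ceiling at 11, followed by the abrupt arrival of higher codes at similar Secchi depths, would mean restricting the analysis to the years with the full scale. If both ranges appear throughout without such a break, the whole record can be analysed as planned.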